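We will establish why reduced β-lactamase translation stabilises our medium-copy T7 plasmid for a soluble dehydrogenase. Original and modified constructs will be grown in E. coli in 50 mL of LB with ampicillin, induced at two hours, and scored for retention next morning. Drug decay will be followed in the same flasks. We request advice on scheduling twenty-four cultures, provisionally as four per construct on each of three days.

Before fixing the calendar, note that the modification could act in two ways, and every flask permits both. Such designs tend to confirm whichever explanation was monitored. Here you would see slower drug decay and credit prolonged selection, overlooking the cheaper marker. In induced T7 cultures like these, however, the retention gain can survive intact without ampicillin. Reduced burden is probably responsible, though that is unproven.

I would spend each day's eight flasks on both constructs, with and without ampicillin, with and without inducer. Three days then give three independent replicates. Book plating at induction and three and six hours later as well, because by morning plasmid-free cells may have overrun both constructs. Compare the gain, modified minus original, with and without drug, and attribute it to selection only so far as omitting ampicillin reduces it.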